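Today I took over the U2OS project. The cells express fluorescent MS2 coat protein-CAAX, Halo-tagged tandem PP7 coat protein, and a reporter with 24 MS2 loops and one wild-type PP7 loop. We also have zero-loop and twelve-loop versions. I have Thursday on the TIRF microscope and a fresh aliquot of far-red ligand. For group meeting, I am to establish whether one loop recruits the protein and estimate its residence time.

My instinct is to save photons with a frame every 15 s, since nanomolar affinity suggests minutes of binding. In these cells, though, I should expect a mean stay of roughly 3 to 4 s, followed by fresh arrivals. I would miss most visits, and filling the gaps would splice strangers together.

Residence time therefore needs its own dish, with one loop, 1 nM ligand and 100 ms exposures every 0.3 s. I will barely bridge gaps, then fit an exponential that allows for the detection limit and clipped tracks. The twelve-loop reporter cannot help, because its visits overlap.

A vanishing spot on a visible RNA is probably a departure. To be confident, I need dwell to hold steady across laser powers and fall with a tenfold weaker loop, which I must order.

Recruitment gets 100 nM ligand and frames every 2 s for 5 min. One colocalisation of at least 8 s makes an mRNA positive. I expect about half to qualify, and almost none without loops. That cutoff must stay out of my kinetics, where it would discard about nine visits in ten.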